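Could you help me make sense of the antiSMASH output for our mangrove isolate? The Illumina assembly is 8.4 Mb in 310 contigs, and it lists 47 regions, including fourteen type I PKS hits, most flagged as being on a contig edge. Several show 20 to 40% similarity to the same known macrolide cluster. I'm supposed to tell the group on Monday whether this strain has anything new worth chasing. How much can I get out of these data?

You can get a useful shortlist from these data, but you can't yet count the PKS clusters or call them new. My best bet is that many of those fourteen hits are pieces of a few large clusters. Modular PKS genes are so repetitive that short-read assemblies break inside them, which also inflates your total of 47.

The 20 to 40% figure is the share of genes in the reference cluster with a match in your region, rather than sequence identity. Several fragments of one known cluster could therefore each score low. Unrelated clusters can also give those scores just by sharing common PKS genes.

Before Monday, line up those hits against the macrolide reference in KnownClusterBlast or clinker. If they cover complementary parts, with protein identities around 85 to 90% or higher and matching tailoring enzymes, you probably have that compound or a close relative. Identities around 50 to 60% are ordinary between unrelated PKSs, and together with different tailoring genes would make the strain more interesting.

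Then go through the regions that aren't on contig edges, since these give your firmest evidence. Pick two or three with a plausible full set of biosynthetic genes and no close MIBiG match. Also submit the assembly to TYGS and compare its clusters with those of its nearest sequenced relatives. Average nucleotide identity below about 95% to the closest type strains suggests a new species, though that doesn't guarantee new chemistry.

The next thing I'd pay for is Nanopore sequencing at 50-fold coverage or more, polished with your Illumina reads. It usually costs a few hundred dollars and should resolve most of the PKSs. Alongside that, run LC-MS/MS on extracts from three or four media and check against GNPS and NPAtlas.

On Monday, I'd say: "The strain has several PKS fragments, some possibly from a relative of a known macrolide cluster. Novelty is unproven, but it justifies long reads and a small chemical screen."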